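Stability testing is meant to show whether a vaccine protein will stay intact at body temperature. I've been reading about HIV envelope proteins that last well in buffer, yet lose detectable antibody binding within days when mixed with one immune-boosting additive. Nobody knows why, but testing the protein alone clearly misses it.

My other reading concerned SpyCatcher and SpyTag, whose permanent bonding is measured on a gel. Leftover partners can apparently go on bonding after being boiled in detergent, possibly through refolding, so stored samples exaggerate the yield. Boiling them again undoes nothing.

The chemistry differs, but each result reflects whatever shared the tube during the delay, and for how long.

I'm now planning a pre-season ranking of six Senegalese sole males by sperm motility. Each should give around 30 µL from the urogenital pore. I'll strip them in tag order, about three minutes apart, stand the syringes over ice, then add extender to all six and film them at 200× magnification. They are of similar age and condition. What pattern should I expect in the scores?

My sperm won't be alone in those syringes either. Stripping sole brings urine too, which probably activates them prematurely, so it takes the additive's place. The queue over ice is my storage period, and I can't assume that cold stops the damage. The first sample would wait at least a quarter of an hour longer than the last. I'd expect low scores overall, probably lowest for the early fish, and I might mistake stripping order for quality.

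I can't choose a different additive, and equal waits would still damage everyone, because a few undiluted minutes cost both motility and storage life. So I'll prepare six syringes beforehand, each with 120 µL of modified Leibovitz extender at the tip. Every drop goes straight in, with whatever urine it carries. After gentle mixing I'll check the total by pipette, subtract the preload, top up to four parts extender per part of milt, and film each sample after the same short interval.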